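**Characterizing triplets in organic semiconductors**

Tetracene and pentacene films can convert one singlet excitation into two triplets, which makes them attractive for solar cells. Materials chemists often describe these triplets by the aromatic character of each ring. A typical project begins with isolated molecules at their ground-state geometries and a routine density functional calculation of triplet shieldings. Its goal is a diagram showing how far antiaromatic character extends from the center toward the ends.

The edge of the antiaromatic region is set by rings with small shifts, and their labels depend most on the method. In shorter acenes, UB3LYP raises T1 NICS(1)zz by roughly 10–30 ppm over full π-space CASSCF, even when spin contamination is negligible. Used alone, it may therefore spread antiaromaticity over too many rings.

The preferred calculation is state-optimized CASSCF-GIAO, available in Dalton, with all valence π electrons and orbitals active and the state identified by symmetry and dominant configurations. It is practical for fourteen electrons in fourteen orbitals with 6-311G(d). Tetracene requires eighteen of each and pentacene twenty-two, which will usually be prohibitive.

In that case, calculate each triplet twice, with UB3LYP-GIAO and UHF-GIAO, using one geometry and one basis. UHF usually understates the antiaromaticity that UB3LYP overstates. Confirm that both describe the same state. Place a probe 1 Å above each ring center, orient z perpendicular to the plane, and obtain NICS(1)zz = −σzz from the orbital contribution only.

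Color a ring aromatic if both values are clearly negative, taking ground-state benzene at about −27 ppm as a yardstick. Color it antiaromatic if both are clearly positive, and nonaromatic if both are within a few ppm of zero. If modest values straddle zero, mark it probably nonaromatic and display both. A UB3LYP result near +10 ppm is insufficient by itself, and the two results do not form a rigorous interval.

Test nonaromatic assignments against isotropic NICS(0) and NICS(1), which should nearly vanish. NICS(0)zz is unsuitable because it can remain large and positive. An isotropic shielding map helps with doubtful rings, as strong antiaromaticity produces a deshielded interior and weaker, outward-shifted bond shielding.

Evidence for the bias is limited to the smallest acenes, against a reference without dynamic correlation. It may diminish in longer molecules, so subtract no standard amount. The finished diagram applies only to T1, and the singlet that undergoes fission needs its own calculation.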